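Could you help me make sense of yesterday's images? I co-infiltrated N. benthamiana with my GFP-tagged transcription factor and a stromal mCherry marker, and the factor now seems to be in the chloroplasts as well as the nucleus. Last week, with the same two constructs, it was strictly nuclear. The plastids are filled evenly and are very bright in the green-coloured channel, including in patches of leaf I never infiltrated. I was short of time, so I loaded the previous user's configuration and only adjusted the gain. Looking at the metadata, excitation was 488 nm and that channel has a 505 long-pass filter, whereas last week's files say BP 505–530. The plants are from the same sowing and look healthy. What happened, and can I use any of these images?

You almost certainly recorded chlorophyll autofluorescence. The 488 nm laser excites chlorophyll, which emits at around 680 nm, and the 505 long-pass filter lets that into the channel displayed as green. Last week's 505–530 band-pass blocked it. Bright plastids in uninfiltrated patches clinch it, since those cells have no GFP. Stromal mCherry may add a little through the same filter, but nothing here suggests your factor has moved.

You can use yesterday's images as a qualitative record of nuclear signal, since chlorophyll won't explain that. They can't show whether the factor is in plastids, and I wouldn't use them for colocalization, intensity measurements or a figure. The signals were summed in one detector, so they can't be reliably separated afterwards.

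Reimage today if you can, as expression often lasts until four or five days after infiltration. Otherwise, infiltrate again. Load the settings from one of last week's files, which most confocal software allows, and confirm that BP 505–530 is in place. Scan mCherry sequentially, collecting at about 580 to 630 nm, and give chlorophyll its own channel above 650 nm.

Check an uninfiltrated patch first, where plastids should now be essentially dark in the GFP channel. If any plastid signal remains in infiltrated cells, compare it with a marker-only patch at the same gain. Then save the configuration under your own name.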